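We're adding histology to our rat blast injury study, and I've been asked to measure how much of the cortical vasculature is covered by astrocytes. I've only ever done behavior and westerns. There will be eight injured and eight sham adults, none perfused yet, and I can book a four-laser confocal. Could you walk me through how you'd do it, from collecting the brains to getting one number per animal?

I'd measure aquaporin-4 (AQP4) coverage of vessels labeled with RECA-1, an endothelial antibody, adding GFAP for reactivity, since GFAP misses much of the endfoot. Avoid outlining vessels with collagen IV alone. In perfusion-fixed rat brain it often stains GFAP-wrapped segments poorly, even after pepsin, so you could lose the best-covered vessels.

Perfuse with PBS, then about 300 mL of 4% paraformaldehyde. Postfix overnight, sink in 30% sucrose and cut 40 µm frozen sections. Stain all animals together, free-floating, with primaries from three species for 48 hours at 4°C. Pilot on spare tissue with no-primary controls, checking that RECA-1 continues through GFAP-dense stretches. Tomato lectin is your fallback, but needs the same check.

Working blind, collect three stacks from each of four matched sections at 63x, with 0.5 µm steps and fixed settings. In Fiji, threshold consistently and measure the AQP4-positive percentage of a 1 µm shell around vessels under 10 µm wide. Pool each rat's stacks, giving eight values per group.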